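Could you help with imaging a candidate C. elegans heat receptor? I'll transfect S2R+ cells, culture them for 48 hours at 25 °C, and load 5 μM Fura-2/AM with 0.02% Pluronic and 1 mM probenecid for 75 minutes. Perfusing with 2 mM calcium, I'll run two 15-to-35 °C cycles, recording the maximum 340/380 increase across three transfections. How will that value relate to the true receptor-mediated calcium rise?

I first ask what would happen to the ratio if the receptor did nothing. Fura-2 is itself temperature sensitive, with both its calcium affinity and its fluorescence changing over a 20 °C swing. Affinity generally rises with warming, which can raise the ratio at constant calcium. I would expect a modest effect, roughly tens of percent in apparent calcium, which matters for a weak receptor but could not mimic a large influx.

The cells concern me more. S2R+ cells are Drosophila cells kept at 25 °C, so 35 °C is a real heat stress, and starting at 15 °C also slows their calcium pumps. Warming changes leak, store release and endogenous channel activity, with 2 mM external calcium available to enter. That background could plausibly rival the response of an unproven worm receptor. It would also recur across cycles and transfections, so reproducibility would not identify its source. Taking the maximum collects the largest of these excursions, and I see nothing in the plan that subtracts them.

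I therefore expect your value to overstate the receptor-mediated response, and it could be positive even with an inactive receptor. How much it overstates has to be measured. I would run empty-vector cells through identical loading and ramps, identify transfected cells in both groups with a red marker, and compare ratios at matched, measured bath temperatures. The excess over those controls is the receptor-dependent signal. Converting it to calcium concentration requires calibration at the relevant temperatures.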